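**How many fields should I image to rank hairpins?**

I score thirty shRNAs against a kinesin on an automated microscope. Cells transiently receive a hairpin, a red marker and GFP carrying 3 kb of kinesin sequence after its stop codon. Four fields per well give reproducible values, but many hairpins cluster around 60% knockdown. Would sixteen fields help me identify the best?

Extra fields improve precision, but they cannot remove a bias in the reporter. Kilobases of target behind GFP can mask good knockdown, and remote sites tend to leave more fluorescence. That happens inside the cell, so a camera inherits it just as a cytometer does.

Spend the effort on several reporters, each holding a native 400–650 bp stretch in the sense direction right after the GFP stop. Use one backbone, let neighbours share a target site, and pair every hairpin with the stretch it recognises. Include empty-vector and non-targeting wells for each construct, since their brightness can differ.

Image at two days and total the background-subtracted signal in each channel. Express green and red as fractions of that construct's empty-vector values. Percent knockdown is then 100 × (1 − green fraction/red fraction). Look for more than roughly 75% with a red fraction close to one.

The evidence is slim and comes from cytometry, so compare shared sites across constructs and regard smaller gaps than their disagreement as ties. Check your favourites on native kinesin mRNA.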